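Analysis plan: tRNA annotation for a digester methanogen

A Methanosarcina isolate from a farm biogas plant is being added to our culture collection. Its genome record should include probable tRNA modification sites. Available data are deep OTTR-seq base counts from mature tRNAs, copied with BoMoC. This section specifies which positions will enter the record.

Entry will depend on the reference base: **G and C must exceed 10% mismatches, while A and U must exceed 5%**. Each site must also test above its base's 75th-percentile rate at Benjamini–Hochberg adjusted p < 0.05. Significant sites with lower rates will be retained as moderate-confidence candidates.

Using 5% throughout would put noise into the record, since unmodified G and C often clear that level and, with deep coverage, the significance test too. These values are empirical starting points, so we will inspect each base's background distribution and raise its cutoff if needed.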